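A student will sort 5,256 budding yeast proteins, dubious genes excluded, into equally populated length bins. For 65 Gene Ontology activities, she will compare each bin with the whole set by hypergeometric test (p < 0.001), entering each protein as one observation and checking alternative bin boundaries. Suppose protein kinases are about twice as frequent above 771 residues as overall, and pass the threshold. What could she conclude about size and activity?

She could conclude that size and activity are associated in budding yeast: protein kinases are about twofold over-represented among proteins longer than 771 residues.

The hypergeometric test asks whether that bin contains more kinases than a random draw of the same size from the 5,256 proteins would, which is the appropriate comparison. Testing 65 activities in several bins does raise the question of a chance hit. With five bins, for example, 325 tests at p < 0.001 would give roughly 0.3 false positives at most, on average, across the whole analysis. That is a small burden, and her alternative boundaries will show whether the enrichment depends on the particular cut-off.

The result also makes structural sense. A kinase catalytic domain takes up roughly 250–300 residues, and many kinases carry additional regions for regulation, localisation and partner binding. Those regions are a plausible explanation for their length, although the test itself measures only the association. Her finding is that a long yeast protein is about twice as likely to be a kinase as one picked at random.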